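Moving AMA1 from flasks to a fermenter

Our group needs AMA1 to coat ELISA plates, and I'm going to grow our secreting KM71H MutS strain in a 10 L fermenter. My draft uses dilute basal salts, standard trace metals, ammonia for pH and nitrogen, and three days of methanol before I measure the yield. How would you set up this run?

With your draft, proteolysis could suddenly remove all the AMA1, and the final sample would look like failed expression. Copy the whole working process before changing any part of it.

Use roughly one-fifth basal salts with 5 g/L ammonium chloride from the start, plus EDTA and reduced copper and cobalt. Run at pH 6 and 30°C. Induce at an OD600 of 220 to 240, allow 4 to 6 hours for adaptation, then hold methanol near 0.07% v/v for 12 to 16 hours. Product survives this process, though about half the purified protein will be clipped. The ammonium chloride probably contributes, but metals, biomass and induction may matter too.

If you prefer to pilot your unsupplemented draft, follow ammonium and reducing gels every few hours. Should the band disappear, compare starting media with 5 g/L ammonium chloride, 5.5 g/L sodium chloride and neither, counting the result only if the plain culture loses product again. That separates an ammonium effect from a salt effect.

For your ELISA stock, start with the complete recipe.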